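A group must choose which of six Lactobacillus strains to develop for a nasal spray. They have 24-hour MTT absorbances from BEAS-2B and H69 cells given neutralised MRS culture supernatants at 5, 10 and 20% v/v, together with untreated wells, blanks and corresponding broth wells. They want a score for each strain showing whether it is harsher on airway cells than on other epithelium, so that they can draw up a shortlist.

Model viability relative to untreated cells as S = B × P, where B is the fraction surviving broth and P reflects bacterial products. Then P = S/B, and an error e in S becomes e/B. As B approaches zero, noise decides the shortlist despite matched controls.

Expect B to reach one half near 3% MRS in BEAS-2B, but near 30% in H69. These doses therefore cannot support the score. Measure B afresh, halving from 4% to 0.0625%. Retest the strains where B is at least 0.9 in both lines, and rank them by P(BEAS-2B)/P(H69).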